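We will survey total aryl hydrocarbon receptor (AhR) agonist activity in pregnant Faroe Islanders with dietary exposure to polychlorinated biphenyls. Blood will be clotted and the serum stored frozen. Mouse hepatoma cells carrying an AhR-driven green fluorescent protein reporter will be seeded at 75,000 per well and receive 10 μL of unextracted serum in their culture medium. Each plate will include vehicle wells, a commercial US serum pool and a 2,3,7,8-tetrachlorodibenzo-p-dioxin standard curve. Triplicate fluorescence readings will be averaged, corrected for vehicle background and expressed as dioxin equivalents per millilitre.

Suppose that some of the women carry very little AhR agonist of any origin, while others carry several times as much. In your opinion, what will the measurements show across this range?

The measurements should follow the real differences. Women with little agonist will read near vehicle background, and those with several times more will give clearly higher dioxin equivalents, provided they fall below the standard curve's plateau.

Could serum raise fluorescence independently of the receptor? To obscure this range, that signal would have to be large and vary considerably between women. Here, a small, equal volume is diluted into medium, and reporter expression depends on AhR response elements, so nonspecific effects should contribute only a modest, fairly uniform background. Dietary and endogenous ligands such as indoles will register alongside PCBs, but they are true agonists and belong in the total being surveyed.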